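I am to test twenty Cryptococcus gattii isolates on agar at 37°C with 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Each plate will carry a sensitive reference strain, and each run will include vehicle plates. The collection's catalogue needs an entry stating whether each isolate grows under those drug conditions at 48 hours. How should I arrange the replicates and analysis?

Spoiled drug is the obvious worry, but the reference on every plate would reveal it.

I also notice two tests with a common point of failure, which can make agreement deceptive. Both drugs have to work from inside the cell, and in a tolerant isolate both may leave calcineurin partly active. Deletion can then prove far more harmful than the plates suggest.

That misleads only if I translate drug response into need for the enzyme. The catalogue asks whether the isolate grows on these plates, and one that grows by excluding the drugs still grows.

I will run three independent cultures on separate days, spot fivefold dilutions, and score each against its vehicle plate. Each drug gets its own entry, with dose, medium, temperature and time.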